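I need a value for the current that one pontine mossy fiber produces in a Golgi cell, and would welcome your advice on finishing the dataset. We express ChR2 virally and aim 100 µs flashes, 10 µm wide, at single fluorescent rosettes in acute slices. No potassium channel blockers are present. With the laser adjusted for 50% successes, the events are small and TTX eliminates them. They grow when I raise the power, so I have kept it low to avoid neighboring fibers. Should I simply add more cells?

Averaging those events could give you only about 40% of the true unitary current, however many cells you add. Directly illuminated terminals need not release in an all-or-none way. Near threshold, slow depolarization is thought to limit calcium entry, leaving late, erratic responses of about one vesicle. The growth you saw may be the same rosette reaching normal release. TTX block shows that sodium channels are needed, but does not show that release is normal.

Here is what I would do at every rosette.

1. Choose a responsive site well separated from others, and keep the spot small. This is what will isolate the fiber.
2. Step the energy, calculated as power × duration, upward from a level that evokes nothing. Acquire 80–100 trials at each step.
3. Search 10 ms or more after the flash so that small, late events are not scored as failures.
4. Make four plots against energy: failure rate, amplitude of successes, latency, and jitter, which is the SD of latency.
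5. Fit a sigmoid to the mean response. Express energy relative to its half-recruitment value when comparing rosettes, since their requirements differ widely.
6. Select the lowest energy at which both amplitude and failure rate have plateaued and timing is precise. As guides, look for 1–2 ms latency and 0.1–0.2 ms jitter. Occasional failures are acceptable.
7. Calculate the unitary current from plateau successes alone. This choice matters most. Treat a further jump as a possible second fiber, and avoid surplus light, which widens the activated region.
8. Keeping that energy, walk the spot away in 2 µm steps. Responses should cease within about one diameter.
9. Finish with TTX, and compare your amplitudes with miniature and electrically evoked currents.

The mechanism is inferred, the evidence is sparse, and findings differ among groups. Your own comparison of threshold and plateau responses will show how much it matters here.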